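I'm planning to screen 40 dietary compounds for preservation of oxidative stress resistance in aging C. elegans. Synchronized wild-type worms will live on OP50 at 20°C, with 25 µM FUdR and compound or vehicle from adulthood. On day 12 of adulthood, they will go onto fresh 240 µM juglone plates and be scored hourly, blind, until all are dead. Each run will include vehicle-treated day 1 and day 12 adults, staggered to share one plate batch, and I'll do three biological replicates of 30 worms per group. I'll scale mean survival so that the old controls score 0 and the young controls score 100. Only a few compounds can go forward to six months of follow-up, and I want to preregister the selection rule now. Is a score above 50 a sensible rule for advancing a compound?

A score of 50 means half the lost resistance was preserved only if your old controls die well before your young ones. Much of your design protects that comparison. Juglone loses potency in plates, but sharing a fresh batch gives both ages the same exposure, and blind scoring keeps expectations about compounds out of the death calls. Ninety worms per compound is reasonable for finding large effects.

But will day 12 worms actually die sooner? Aging weakens their ability to induce detoxification genes, which should shorten survival. It also greatly slows pharyngeal pumping and thickens the cuticle, so an old worm may take in less juglone than a vigorously feeding young one. Your old animals will also have spent twelve days on FUdR, which can itself increase stress resistance, while the young ones will have barely encountered it. In an acute lethal challenge, the rate at which poison enters could matter as much as a defense that takes hours to induce. And because the juglone is decaying, slow uptake could reduce the total dose as well as delay it.

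Consider what that would do to your scale. If young controls averaged six hours and old controls five, a compound would pass by adding just over thirty minutes, which ordinary plate variation could supply several times among 40 candidates. If the controls tied, the score would be undefined. If the old worms lasted longer, the scale would reverse, so protective compounds would score below zero and you could spend six months on ones that made worms frailer. More replicates would not repair that.

I can't tell which age will survive longer, but a small or reversed gap is plausible enough that I wouldn't preregister this rule yet. First run only the two vehicle groups, in three independent replicates under your exact conditions. Adopt the threshold if the young worms consistently outlast the old and half that gap clearly exceeds the variation between replicates. Otherwise, this assay isn't showing the decline you want your compounds to prevent.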